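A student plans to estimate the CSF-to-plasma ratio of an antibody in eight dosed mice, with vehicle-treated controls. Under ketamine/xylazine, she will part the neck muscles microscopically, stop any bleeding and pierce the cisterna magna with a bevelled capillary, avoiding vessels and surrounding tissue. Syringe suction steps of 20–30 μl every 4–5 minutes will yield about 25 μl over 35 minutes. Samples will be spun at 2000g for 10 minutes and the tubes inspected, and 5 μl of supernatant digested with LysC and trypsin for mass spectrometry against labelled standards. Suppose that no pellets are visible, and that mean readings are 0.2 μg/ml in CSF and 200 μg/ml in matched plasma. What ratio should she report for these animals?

She should report a CSF-to-plasma ratio of about 0.001, or 0.1% (0.2 ÷ 200), ideally with the spread of the eight individual ratios.

With plasma a thousand times more concentrated, could stray blood explain the CSF reading? That would take 25 nl of plasma in a 25 μl sample, bringing with it roughly 20 nl of packed red cells, enough to form a visible red speck after spinning. She avoided vessels, stopped any bleeding and saw no pellets, so blood is unlikely to account for much of the signal. A ratio of this size also fits the limited passage of antibodies from blood into CSF.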